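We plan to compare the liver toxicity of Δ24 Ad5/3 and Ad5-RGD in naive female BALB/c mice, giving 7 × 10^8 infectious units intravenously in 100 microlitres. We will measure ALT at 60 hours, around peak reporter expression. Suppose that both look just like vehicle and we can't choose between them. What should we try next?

Your sampling time is borrowed from one process, expression, although it isn't the only one that can hurt the tissue. A faster injury can flare and resolve before such a sample is drawn, and adding animals won't bring its signal back.

Here, incoming capsids probably cause an early enzyme rise that tracks the death of liver macrophages. It can be gone by 60 hours, so your tie could conceal a real difference.

Repeat at the same dose, bleeding all groups at both 12 and 48–72 hours. Keep the later bleed because injury linked to viral gene expression can be severe, and neither time proves safety alone. Add AST and LDH, which may distinguish capsids when ALT doesn't, and if possible count Kupffer cells by flow cytometry in extra mice at 12 hours. Not every lab sees the same course, so check yours first against vehicle at 6, 12, 24, 48 and 72 hours.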